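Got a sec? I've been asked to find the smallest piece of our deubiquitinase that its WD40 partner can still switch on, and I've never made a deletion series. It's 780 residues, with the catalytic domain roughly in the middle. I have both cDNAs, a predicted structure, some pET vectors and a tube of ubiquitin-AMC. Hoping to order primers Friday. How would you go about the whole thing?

I'd make about eight constructs in parallel, then refine the best one.

1. Predict the complex with AlphaFold to find likely contacts. Cut in poorly conserved, low-confidence loops, about five residues beyond structured elements.
2. Choose three starts and three ends: native, intermediate and catalytic domain edge. Six primers then give you full length plus eight truncations.
3. Clone into one pET vector with a cleavable His tag, using 20 to 25 base Gibson overlaps. Remember the stop codons on Friday.
4. Express in BL21(DE3) with 0.2 mM IPTG overnight at 18 °C, then purify by nickel and gel filtration. Try SUMO or MBP fusions for insoluble pieces.
5. Start making the partner now, because WD40 proteins often need insect cells. Confirm that it activates full length before screening.
6. Assay roughly 1 to 10 nM enzyme with 0.5 µM ubiquitin-AMC at pH 7.5, with fresh DTT and 0.1 mg/mL BSA, exciting at 350 nm and reading at 460. Titrate partner from zero to 2 µM, and include partner alone.
7. Compare basal rates and fold activation. Active but unresponsive pieces have probably lost something needed for regulation, while dead ones may just be misfolded.
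8. Before ruling out a shorter piece, coexpress it with untagged partner in whichever host suits the partner, and assay the purified complex beside full length and a catalytically dead mutant made the same way. A truncation may need its partner from the start to prevent aggregation, even if it still binds and full length works after mixing.
9. Trim the smallest responsive piece in steps of 10 to 20 residues.

If the catalytic domain alone responds fully, you're nearly finished.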